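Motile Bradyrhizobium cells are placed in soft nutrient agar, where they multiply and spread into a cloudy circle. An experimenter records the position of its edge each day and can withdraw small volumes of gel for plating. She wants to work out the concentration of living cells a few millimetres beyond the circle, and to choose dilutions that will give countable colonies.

The visible edge lies wherever cells scatter enough light to stand out. Call that density N₀. A simple front model gives N(x) = N₀ exp(−x/L), where x is distance beyond the edge and L is the decay length. Borrowing N₀ = 10⁷–10⁸ cells/ml from broth and assuming a short L suggests about 10⁵ CFU/ml nearby.

Neither input is secure. A thin, hazy layer can raise N₀, while swimmers moving ahead without growing dense can lengthen the tail regardless of front speed. Their relative contributions are unknown. Plan instead for about 10⁷ CFU/ml at 4 mm, 100-fold higher, and 10⁸ between colonies.

A drop of volume V at total dilution d yields C = NVd colonies, so N = C/(Vd). For V = 0.02 ml and N = 10⁷, obtaining 20 colonies requires d = 10⁻⁴. Therefore, disperse 100 µl of agar in 900 µl of diluent and plate triplicates from 10⁻² to 10⁻⁶, counting that first tenfold step.

These guides come from one strain and do not fix the tail's shape. Sample several distances, working inward from beyond the detection limit, with an uninoculated plate as the blank.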